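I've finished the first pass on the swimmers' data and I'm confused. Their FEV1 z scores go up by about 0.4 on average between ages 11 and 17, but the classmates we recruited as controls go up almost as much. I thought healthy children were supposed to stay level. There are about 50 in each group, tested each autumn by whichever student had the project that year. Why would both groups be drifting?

Most likely the reference equations don't quite match your children's growth. Healthy groups stay level only if they mature like the reference population. Lung growth lags the height spurt, so different pubertal timing can produce a drift of this size. Rescore everyone with one equation set spanning all ages, such as GLI, using decimal age and height measured at each visit. Heights carried forward would inflate later scores.

Check which GLI version you use, too. GLI Global predicts less growth through the teens than GLI 2012, so children following the 2012 curve drift upward on it, though less in FEV1 than FVC. Score with both, and report both if the drift disappears under GLI 2012.

The next candidate is technique, since children improve with practice and students differ in coaching. Review the curves and rerun with only good quality sessions. Also check the logs for a change of spirometer or settings.

To tell these apart, plot mean z score by age, calendar year and visit number. A smooth rise with age suggests the reference, an early jump suggests learning, and a shared step in one year suggests the operator or equipment. If everyone started together at 11, those three scales coincide, but testing some new 11 and 17 year olds with one operator would help. Restrict one plot to children who completed every visit, in case dropout contributes.

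Your comparison should survive, provided both groups were tested alike each year. Fit a mixed model with a group by age interaction and testing year as a factor, and report the difference in slopes with its confidence interval. So far, it suggests little extra gain from swimming.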